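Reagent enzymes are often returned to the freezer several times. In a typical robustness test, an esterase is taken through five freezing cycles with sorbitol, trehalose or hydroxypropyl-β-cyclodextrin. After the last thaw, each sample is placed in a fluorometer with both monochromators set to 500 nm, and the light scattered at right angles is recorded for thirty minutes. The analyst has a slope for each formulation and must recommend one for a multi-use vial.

The recommendation should rest on how much enzyme remains dissolved. A slope reports only what happens after the final thaw, and chiefly to the largest particles. An additive that arrests their growth gives a slope of zero even if the preceding cycles precipitated nearly everything.

Cycle each additive at concentrations from well under 1 mM to tens or hundreds of millimolar, continuing far past the point where the slope vanishes. Centrifuge all samples identically, remembering that a benchtop rotor may clear less than an ultracentrifuge. Then calculate

precipitated fraction = 1 − A/A₀,

where A is the protein absorbance of the supernatant and A₀ is that of a matched, never-frozen sample. Select an additive and concentration for which this fraction reaches zero.

The resulting order of merit can differ from the order of the slopes. Nor can it be guessed from concentration: submillimolar cyclodextrin reduces damage to some proteins, whereas another may need tens of millimolar. Finally, assay the chosen formulation, since a soluble esterase is not necessarily active.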